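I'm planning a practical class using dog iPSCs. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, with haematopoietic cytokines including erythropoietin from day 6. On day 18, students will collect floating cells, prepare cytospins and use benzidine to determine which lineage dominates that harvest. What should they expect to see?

Species cross-reactivity needn't worry you, because benzidine detects haem chemically and involves no antibody.

A lone sample late in differentiation does give me pause, since anything that rises and falls beforehand goes unrecorded. That happens in these cultures: apparently primitive CD34+CD45+ progenitors show up around days 6–7 and can be lost by day 9, for reasons still unknown. Someone seeking them would need to harvest around day 7 and bracket daily.

But a missed population only misleads you if your question concerns it. Your students are asking what dominates the day 18 harvest, and they will examine exactly that. An earlier wave cannot make their count wrong.

Expect plenty of round cells, overwhelmingly erythroid, with the haemoglobin-containing ones staining positive. Collect on day 18 and score the slides as planned.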